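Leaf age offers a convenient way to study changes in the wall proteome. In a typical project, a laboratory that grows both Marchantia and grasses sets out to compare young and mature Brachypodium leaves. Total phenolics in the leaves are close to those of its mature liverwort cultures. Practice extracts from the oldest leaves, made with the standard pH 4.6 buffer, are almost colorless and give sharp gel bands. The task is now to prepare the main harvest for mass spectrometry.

Most workers would reach for the standard acetate and salt procedure, and here that is the right choice. Extra protection is needed when tissue darkens in acidic buffer, as mature Marchantia does even with dithiothreitol. In that case, 10 mM tris(2-carboxyethyl)phosphine joins 20 mM dithiothreitol and polyvinylpolypyrrolidone before grinding, since gel filtration cannot undo the browning. Similar phenolic totals do not imply similar behavior, however. Even the oldest of these leaves give nearly colorless extracts, so the buffer needs no change.

1. Make the customary 5 mM sodium acetate at pH 4.6 with 0.4 M sucrose. Keep the usual additives, including polyvinylpolypyrrolidone, and add protease inhibitors just before use.

2. Rinse the leaves and blend them in plenty of buffer at 4°C for the time used in the practice run. Pellet the walls by centrifugation at the established settings.

3. Resuspend and spin the pellet in acetate with 0.6 M sucrose, and again with 1 M sucrose, discarding each supernatant.

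4. Transfer the walls to 25 µm mesh and rinse thoroughly with plain acetate buffer to carry away sucrose and soluble contaminants.

5. Powder the material under liquid nitrogen and freeze-dry it.

6. Elute proteins with two rounds of 0.2 M calcium chloride, followed by two of 2 M lithium chloride, both in acetate. Combine the eluates and desalt them.

7. Measure protein concentration, confirm by SDS-PAGE that replicates agree, and digest equal amounts for analysis.

Set the harvest size from the practice yield, and handle both ages alike. After identification, check which proteins are predicted to be secreted, because some intracellular proteins accompany any wall preparation. Report the result as the salt-extractable wall proteome, since covalently anchored proteins stay in the residue.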